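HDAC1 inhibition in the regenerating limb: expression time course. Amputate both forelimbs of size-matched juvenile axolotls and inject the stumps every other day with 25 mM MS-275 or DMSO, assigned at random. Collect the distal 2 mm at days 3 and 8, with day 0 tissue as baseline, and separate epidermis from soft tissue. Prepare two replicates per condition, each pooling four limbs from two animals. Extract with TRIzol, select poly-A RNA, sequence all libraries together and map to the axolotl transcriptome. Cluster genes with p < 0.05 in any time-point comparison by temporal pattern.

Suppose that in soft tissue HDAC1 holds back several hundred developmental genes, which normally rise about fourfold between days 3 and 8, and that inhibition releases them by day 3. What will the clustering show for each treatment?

In DMSO soft tissue, these genes will form a late-rising cluster, near baseline at day 3 and about fourfold higher by day 8. With MS-275, the same genes will form an early-rising cluster, already elevated at day 3 and changing little afterwards, provided release brings them to about their normal day 8 level. The treatments will therefore differ most at day 3 and converge by day 8.

Inhibition moves the rise into the first interval, and clustering by temporal pattern picks up that change in shape. Two replicates and an unadjusted p < 0.05 might seem thin support, since some real genes will be missed and some false ones admitted. To hide the pattern, however, noise would have to rival a fourfold change across hundreds of genes. That is two log2 units, well above the usual scatter between pooled replicates for reasonably expressed genes, and random assignment and joint sequencing leave little room for systematic bias. Membership will be imperfect for individual genes, but the shift from late to early induction will be clear.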